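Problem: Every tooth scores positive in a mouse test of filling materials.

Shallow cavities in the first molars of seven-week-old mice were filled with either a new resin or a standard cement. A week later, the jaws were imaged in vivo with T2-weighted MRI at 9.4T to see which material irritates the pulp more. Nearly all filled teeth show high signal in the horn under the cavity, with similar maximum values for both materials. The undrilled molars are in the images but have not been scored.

Fix: Map horn brightness in the undrilled molars first. In young rats, sound horns are routinely bright without inflammation, and mice may be the same. If yours are, report brightness confined to the horn as indistinguishable from normal.

Then rescore across adjacent slices. Look for brightness spreading through the coronal pulp, since inflammation can advance without a detectable rise in peak signal. Flag a dark zone around any exposure as possibly severe inflammation. These patterns come from rat caries, so confirm them in your mice with histology, which early irritation requires anyway.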